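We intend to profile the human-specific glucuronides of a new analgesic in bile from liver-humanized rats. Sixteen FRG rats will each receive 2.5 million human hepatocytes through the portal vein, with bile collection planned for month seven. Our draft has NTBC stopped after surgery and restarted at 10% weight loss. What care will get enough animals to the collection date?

Replace withdrawal with seven days of 0.2 mg/L NTBC alternating with four of 5 mg/L, beginning a week before surgery. Human glucuronides require expanded grafts, and expansion requires months of survivable host injury. Weight-triggered rescue assumes weight mirrors that injury, which informal observation of moribund rats calls into doubt. Your draft would lose most recipients by month five. Partial dosing tempers injury, breaks permit recovery, and retrorsine curbs host proliferation. Together they let most survive that long, though credit can't yet be divided among them. So also give retrorsine, 30 mg/kg intraperitoneally, two weeks before transplanting.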